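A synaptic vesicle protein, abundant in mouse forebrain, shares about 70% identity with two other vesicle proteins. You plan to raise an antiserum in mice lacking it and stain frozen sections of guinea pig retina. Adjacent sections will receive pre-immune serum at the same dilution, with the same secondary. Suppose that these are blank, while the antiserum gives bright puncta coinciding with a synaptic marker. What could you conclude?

General stickiness of mouse serum or of the secondary is excluded by the blank sections. The weakness lies in naming one of three similar proteins from a location they all share, in a tissue where none has been measured. Antibodies elicited by one often bind the others to some degree. When the intended antigen is nearly absent, that minor activity can produce the entire image.

Abundance in mouse forebrain does not establish abundance in guinea pig retina. If retinal synapses mainly use a relative, the puncta could look exactly as described, and the protein would be placed in synapses that hardly contain it. Pre-immune serum cannot expose this, because it predates the wanted and unwanted antibodies alike. Whether this serum does cross-react is open: the precedent comes from immunoblots in one other family, and gives no frequency.

One may conclude only that the antiserum labels synapses. The immunized mice possess both relatives, but animals can make antibodies against paralogs they express, so tolerance adds no proof of identity. To go further, blot guinea pig retina beside mouse forebrain for all three proteins, using purified standards to compare amounts and knockout mouse tissue to assign bands. Then stain matched retinal material with and without the target, and with and without each relative, using verified knockdowns if nulls are unavailable. A true signal should disappear with the target. If the target proves scarce and a recognized relative plentiful, state that the puncta may well represent the relative, and make no claim about the target's location.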